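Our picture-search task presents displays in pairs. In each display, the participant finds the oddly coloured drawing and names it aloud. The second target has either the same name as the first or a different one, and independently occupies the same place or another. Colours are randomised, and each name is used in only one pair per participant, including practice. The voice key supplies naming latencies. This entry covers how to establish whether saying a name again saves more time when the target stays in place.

Use the ordinary comparison within pairs. That comparison can overstate position specificity when a few responses recur throughout a block, since a response from two or more trials back may help at other positions even when the latest one does not. Here, names never recur across pairs. No older response can match the current one, so there are no longer-lag repetitions to model.

1. Confirm the name assignments in the log, because a list error could introduce unintended repeats.

2. Label each second display by whether name, position and colour repeat. Do this before removing anything, so that deletions cannot join displays from different pairs.

3. Drop pairs with a naming error or voice-key failure, and apply the latency limits chosen in advance. A misnamed first picture does not prime the intended word. Tabulate errors by condition to check whether speed was bought with accuracy.

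4. Fit a mixed regression of second-display latency on name repetition, position repetition, their interaction and colour repetition. Let effects vary by participant and item, because both speakers and words differ.

5. Calculate different-name minus same-name latency separately for unchanged and changed positions. Give confidence intervals for both savings and for their difference. That difference answers the question, whereas one significant saving beside one nonsignificant saving does not.

6. Call the benefit confined to one place only if the changed-position interval excludes the smallest saving you specified as meaningful. A wide interval around zero leaves transfer unresolved.

7. Report the result as the benefit of immediately repeating a name. It can include easier recognition of the object as well as easier speech production, because the two repeat together in this task.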